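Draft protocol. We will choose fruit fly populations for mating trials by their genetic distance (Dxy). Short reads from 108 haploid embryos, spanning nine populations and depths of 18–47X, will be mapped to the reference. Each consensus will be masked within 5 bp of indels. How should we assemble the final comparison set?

Comments. Assembly means excluding data, and exclusions skew a result when they fall hardest on the thing measured. Washing salt from soil minerals, for instance, strips away some of the carbon awaiting analysis.

Requiring calls in nearly all embryos would similarly wash out variable sites, leaving reference-like sequence and merely hiding depth bias. Divergent populations would look close, and useful crosses could be overlooked. Filter the genomes instead.

1. Allow missing calls, dividing each pair's differences by all sites called in both.
2. Plot depth against distance to a panel about equally related to all nine populations.
3. Calculate Dxy from genomes above the point where your curve flattens, possibly near 25X.
4. Reserve shallower genomes for depth-matched comparisons.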